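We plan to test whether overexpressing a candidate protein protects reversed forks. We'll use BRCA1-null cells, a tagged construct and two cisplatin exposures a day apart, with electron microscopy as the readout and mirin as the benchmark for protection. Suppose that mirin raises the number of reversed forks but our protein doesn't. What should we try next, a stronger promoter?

Best answer: Your benchmark assumes that a drug's whole effect comes through one route. When a treatment reaches a second route to the same outcome, the first gets too much credit. Capsaicin, used to silence sensory nerves, can also curb nitric oxide production in vessel walls, making dilation look more dependent on nerves than it is.

Your second route involves PRIMPOL repriming, which the earlier exposure encourages. Forks then leave gaps instead of reversing, so even an excellent protector might have little to protect, and you could discard it wrongly.

Mirin rescue doesn't establish that degradation was happening. The drug also reduces visible gaps, and may shift those forks toward reversal, though this remains a hypothesis. Before recloning, run DNA fibers after one exposure and after two, with and without mirin. Also compare both schedules by microscopy in BRCA1-complemented cells without mirin, scoring reversal and internal gaps. If pre-dosing lowers reversal there and adds gaps, while your null cells' tracts stay intact, formation is probably suppressed. In that case, retest your protein after a single exposure, where mirin-sensitive shortening should be around 30%.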